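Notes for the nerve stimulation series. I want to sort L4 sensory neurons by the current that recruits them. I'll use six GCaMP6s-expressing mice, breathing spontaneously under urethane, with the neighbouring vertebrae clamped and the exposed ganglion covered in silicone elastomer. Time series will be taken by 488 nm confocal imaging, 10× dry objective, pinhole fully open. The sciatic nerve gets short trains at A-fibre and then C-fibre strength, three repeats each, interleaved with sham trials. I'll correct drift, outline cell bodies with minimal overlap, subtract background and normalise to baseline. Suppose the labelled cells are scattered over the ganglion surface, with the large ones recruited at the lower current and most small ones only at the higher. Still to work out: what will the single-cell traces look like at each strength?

The main optical question is whether the open pinhole lets in enough out-of-focus light to blur one cell's response into another's. It does give a thick section, but your cell bodies are tens of micrometres across, scattered over the surface and outlined with little overlap. To misclassify a cell, light from its neighbours would have to rival its own signal, whereas a train usually gives a large GCaMP6s rise confined to a recognisable soma. Expect some dilution of ΔF/F and faint spillover beside bright cells, much of it removed by background subtraction. Two-photon sectioning would help in densely stacked tissue, but you shouldn't need it here.

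Breathing or stimulus-evoked twitches could also imitate responses. The clamps and elastomer limit movement, and the thick section makes small axial shifts much less important than they would be in a thin one. Residual motion should appear as brief deflections shared across cells, easily distinguished from slow calcium decays. Shams will show the breathing component, although they won't reproduce twitches.

You should get clean, stimulus-locked single-cell traces. At A-fibre strength, recruited large cells will brighten during the train, peak around or shortly after its end, and decay over a few seconds, while most small cells stay at baseline. At C-fibre strength, the same large cells will respond again at about the same amplitude, since their axons were already above threshold, and the small cells will join in, often with larger and longer transients. Individual spikes will generally merge into one smooth rise, and large cells may give modest signals if the trains contain few pulses. The three repeats should look alike if you allow recovery between them, and shams should be flat apart from occasional spontaneous activity. Sort cells by the lowest current that reliably recruits them, because the indicator and frame rate will largely conceal conduction delays.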